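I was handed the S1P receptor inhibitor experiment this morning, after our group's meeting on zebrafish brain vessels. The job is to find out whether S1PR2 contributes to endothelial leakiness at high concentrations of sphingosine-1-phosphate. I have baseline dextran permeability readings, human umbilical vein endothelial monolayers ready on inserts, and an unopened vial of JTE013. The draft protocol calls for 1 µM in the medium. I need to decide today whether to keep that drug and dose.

I should keep JTE013 at 1 µM and run the usual comparison. I would distrust its label in zebrafish embryos, where even 50 µM can leave S1pr2 overexpression unrescued, and there I would choose a drug by testing rescue of each fish receptor's phenotype. My monolayers are human and directly exposed to the medium, so mammalian pharmacology is the right guide. I will pretreat with drug or vehicle, add S1P, and measure dextran passage. Reduced leakage would support a role for S1PR2, which I can confirm by routine knockdown.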